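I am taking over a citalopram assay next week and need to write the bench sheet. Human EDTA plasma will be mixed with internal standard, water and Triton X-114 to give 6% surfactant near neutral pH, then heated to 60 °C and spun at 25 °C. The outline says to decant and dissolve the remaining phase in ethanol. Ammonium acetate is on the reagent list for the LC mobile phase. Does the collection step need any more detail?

Seeing Triton X-114 and ammonium acetate on one page makes me check where the salt goes. When a neutral plasma extraction like this contains 20–30% (w/v) of it, aqueous liquid can become dense enough to lie under the surfactant while another aqueous layer remains on top. Decanting then removes just the upper layer, and the extract is diluted by what stays below. That is when I would count layers and try a microsyringe on the lowest.

Here the ammonium acetate goes into the mobile phase bottle. It first meets the sample inside the instrument, long after the phases have been separated, so it cannot affect their order in my tube. The extraction has no added salt, and the viscous surfactant-rich phase will collect beneath a single aqueous layer.

An extra withdrawal would have nothing to remove except my extract. I will keep the outline as it is and write, "Decant the aqueous layer, retain the viscous bottom phase and dissolve it in ethanol."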